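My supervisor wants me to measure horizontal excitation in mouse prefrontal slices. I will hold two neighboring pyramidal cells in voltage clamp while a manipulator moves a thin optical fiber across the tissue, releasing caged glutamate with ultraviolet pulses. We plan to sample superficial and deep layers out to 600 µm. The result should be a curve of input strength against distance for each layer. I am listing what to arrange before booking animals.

The fiber will illuminate a whole cluster of neurons, including parvalbumin (PV) interneurons. Those fire earliest and probably veto some excitatory spikes at the source. Neither of my clamped cells can report an input that was never sent, and unequal losses would make the layer curves misleading. Blocking GABA-A receptors invites epileptiform discharges, so I want inhibition interrupted only briefly.

That means injecting PV-Cre animals with Cre-dependent halorhodopsin (eNpHR3.0) 2–4 weeks early. Expression extends just 0.5–1 mm, so I must inspect my farthest sites especially. Otherwise, fading expression could masquerade as fading connectivity.

At every position, I'll alternate ordinary trials with trials under full-field 593 nm illumination, spanning −7 to +60 ms around the pulse. Cell-attached PV recordings will tell me what intensity eliminates their spikes. I'll add up EPSCs with onsets of 3–25 ms and remove the spontaneous share, rate × mean amplitude × 22 ms.

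The silenced trials will supply my curves, labeled as lower bounds. With so little evidence across cortical areas, I'll also plot silenced-to-control ratios for both layers.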